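You might see mouse egg cells with extra chromosomes stall during fluorescence filming, while more of the filmed controls divide, and blame the chromosomes alone. That would be premature. The addition can make cells more sensitive to imaging, possibly through light damage, so watching enlarges or even creates the defect.

Watching can shrink a difference too. Switch on a fluorescent label in Pseudomonas with arabinose and, for unknown reasons, fewer bacteria may spread through the host cell's cytoplasm. They come to resemble mutants that never spread anyway. In both cases, an aid to observation changes behavior, and applying it evenly doesn't cancel the change.

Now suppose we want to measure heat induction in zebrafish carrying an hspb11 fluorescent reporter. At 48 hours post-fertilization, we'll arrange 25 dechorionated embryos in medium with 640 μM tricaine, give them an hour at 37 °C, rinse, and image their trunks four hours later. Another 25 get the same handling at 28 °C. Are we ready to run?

Again, everyone receives something meant only to help us look, and it could alter what we see. Tricaine corresponds to the light and the sugar, and muscle contraction to division and spreading. As with the bacteria, the gap will narrow, and we'll think the line is faulty.

The analogy can't tell you how far it narrows. You have to know that this reporter appears to respond to the muscle activity that warming provokes, and that tricaine for just that hour abolishes induction. Fortunately, we need stillness only at the end. So heat the embryos unanesthetized, check that they twitch more, and immobilize them just for imaging, 4–5 hours later, alongside their controls. Keep the original groups as a test of activity dependence. Expect a heated-to-control ratio near one in that pair, and above one in the pair left moving.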